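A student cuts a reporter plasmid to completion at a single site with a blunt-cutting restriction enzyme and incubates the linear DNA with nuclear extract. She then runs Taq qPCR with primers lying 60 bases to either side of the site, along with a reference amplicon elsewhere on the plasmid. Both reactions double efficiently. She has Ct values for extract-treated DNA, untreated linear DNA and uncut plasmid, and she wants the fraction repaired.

**1. Does she need to move either primer onto the damaged site?**

No, her flanking primers are suitable. Moving a primer helps when the damage is a leaky block in a continuous strand. Taq sometimes copies through thymine glycol, for example, so that lesion is better detected with non-proofreading Taq and a primer ending one nucleotide beyond it.

**2. Which fact settles the matter here?**

Both strands are severed between the primers. An unrepaired molecule offers no continuous template from one primer site to the other, so there is nothing to read through. A primer over the junction could even miss repaired molecules that lost a few bases during joining.

**3. How should she calculate repair?**

She takes ΔCt = Ct(junction) − Ct(reference) for each sample and subtracts the uncut plasmid's ΔCt to get ΔΔCt. The joined fraction is f = 2^(−ΔΔCt). Untreated linear DNA provides the routine check for background, b, from traces of uncut plasmid. If any is detectable, she reports (f − b)/(1 − b).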